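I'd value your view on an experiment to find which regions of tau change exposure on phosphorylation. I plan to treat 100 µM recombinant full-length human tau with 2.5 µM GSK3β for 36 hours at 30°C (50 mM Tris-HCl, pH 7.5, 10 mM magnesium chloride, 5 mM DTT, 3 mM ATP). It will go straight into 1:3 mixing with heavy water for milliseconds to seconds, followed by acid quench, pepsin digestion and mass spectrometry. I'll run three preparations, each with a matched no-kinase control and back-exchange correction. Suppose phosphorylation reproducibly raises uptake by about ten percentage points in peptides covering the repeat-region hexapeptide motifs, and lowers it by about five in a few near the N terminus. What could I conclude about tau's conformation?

Let's start with what sets the signal. An amide takes up deuterium at a rate determined by its intrinsic chemistry and by how often it is free of hydrogen bonding and accessible to solvent. If phosphorylation left tau's conformation untouched, we would expect matching curves, apart from chemical effects or association between molecules.

Could 36 hours at 100 µM give us aggregates? Full-length tau is very soluble and generally needs an inducer, seeds or vigorous agitation to form fibrils on this timescale, and here we also have DTT to discourage disulfide-linked dimers. The direction helps too. Aggregation buries the hexapeptides, so aggregation driven by phosphorylation would lower their uptake. To get our increase, roughly a tenth or more of the control tau would have to be sequestered while the phosphorylated protein stayed free. That is unlikely under these conditions, and size exclusion on an aliquot could confirm it.

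Next we consider chemistry, since we go straight from the kinase reaction into labelling. ATP turnover releases acid, but a millimolar or so against 50 mM Tris should move the pH by only roughly 0.05 units. That would slow exchange slightly throughout the protein, so it cannot explain a regional increase. Phosphate groups can also alter the intrinsic rates of neighbouring amides, generally slowing them, but the main GSK3β sites lie in the proline-rich and C-terminal regions, away from the hexapeptides. These effects deserve more weight for the small N-terminal decreases, particularly if those peptides carry a phosphate.

We can reasonably conclude that GSK3β phosphorylation shifts tau's conformational ensemble so that the hexapeptide regions are less protected and more exposed, with a smaller gain in protection near the N terminus. This fits a rearrangement of transient intramolecular contacts that uncovers aggregation-prone motifs. It does not identify which segments touch, or show that the protein will actually aggregate faster.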